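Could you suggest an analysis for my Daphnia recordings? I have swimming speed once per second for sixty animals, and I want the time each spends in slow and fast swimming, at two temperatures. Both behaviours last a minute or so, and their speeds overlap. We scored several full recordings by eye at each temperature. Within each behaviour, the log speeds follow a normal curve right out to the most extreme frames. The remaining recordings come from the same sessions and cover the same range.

Fit a standard two-state hidden Markov model with Gaussian emissions to log speed. Initialize its means and variances from your scored recordings, and estimate these and the transition probabilities by Baum-Welch, keeping each animal as its own sequence. Then run forward-backward and average the posterior probability of fast swimming over each animal's frames. Compare those fractions between temperatures, with animals as the replicates.

Gaussian models get into trouble when movement data keep heavy tails after transformation. An isolated extreme value then favours one state so strongly that it breaks a bout in two, and the remedy is Student's t emissions with pooled covariance and a fixed cost for switching. Your scored speeds are normal even at their extremes, and the other recordings stay within that range. The outliers that would justify those changes are absent.

Confirm that the decoded bouts agree with your scoring. Use common state definitions for the comparison, but also fit animals individually, because temperature might change how fast they swim within a state.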